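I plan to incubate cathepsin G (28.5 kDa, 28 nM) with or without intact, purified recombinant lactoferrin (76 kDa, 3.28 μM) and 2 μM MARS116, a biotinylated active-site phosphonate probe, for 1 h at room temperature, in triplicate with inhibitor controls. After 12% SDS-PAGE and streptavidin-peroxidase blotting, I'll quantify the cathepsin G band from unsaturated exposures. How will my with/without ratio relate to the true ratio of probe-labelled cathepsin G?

Let's put amounts on this. Assuming a 20 μl load, we have roughly 16 ng of cathepsin G beside 5 μg of lactoferrin. Could that excess spoil transfer or detection? Membranes bind roughly 100 μg per square centimetre, or several micrograms per band, so lactoferrin may approach saturation locally. But a 12% gel puts 76 kDa far from 28.5 kDa, and our band stays hundreds of times below capacity.

Could cathepsin G cut lactoferrin into fragments that run alongside it? Crowding the membrane would take micrograms at that position, which is unlikely from folded lactoferrin while the probe is inactivating the protease. Adding signal would require fragments of the right size that also carry biotin, which is unlikely with this selective phosphonate.

Does the probe run out? We have a 70-fold excess over enzyme, so lactoferrin would need to capture it almost stoichiometrically. Labelling might approach completion within the hour, but that would affect the true and measured ratios equally.

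We should therefore expect the with/without ratio to match the true ratio of probe-labelled cathepsin G within ordinary blotting error, since the covalent label survives electrophoresis and the band is resolved and unsaturated.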